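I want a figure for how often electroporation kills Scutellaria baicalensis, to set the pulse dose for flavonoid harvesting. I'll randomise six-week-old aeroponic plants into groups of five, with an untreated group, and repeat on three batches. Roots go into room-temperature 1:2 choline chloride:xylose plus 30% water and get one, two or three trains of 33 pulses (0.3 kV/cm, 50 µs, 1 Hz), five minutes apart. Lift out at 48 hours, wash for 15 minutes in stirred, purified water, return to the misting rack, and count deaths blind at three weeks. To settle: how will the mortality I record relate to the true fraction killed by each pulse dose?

Recorded mortality will be at or near 100% at every dose, whatever fraction the pulses really kill. The 48-hour soak should be lethal by itself, so this design cannot give the figure I want.

Choline chloride and xylose sound mild, but the concentration matters. A kilogram of this mixture holds roughly 1.6 mol of salt and 3.2 mol of sugar in only 300 g of water. That puts its water potential at minus several tens of megapascals, whereas ordinary plants wilt permanently at about −1.5 MPa. Fine aeroponic roots will begin losing water within minutes. They might survive a brief dip, but two days will destroy them, and the shoots will have no water supply throughout. Washing cannot reverse that, and the sudden return to pure water may rupture surviving cells. An occasional plant might reroot from the crown, which would say little about its pulse dose.

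The untreated group cannot rescue the estimate. If those plants are soaked without pulses, they will die too, leaving almost no survivors against which to measure additional killing. If they stay on the rack, they will live, and I would wrongly blame the solvent deaths on electroporation. Randomisation, blind counting and three batches would only reproduce the same ceiling.

Even three trains take only about twelve minutes, so the long soak is unnecessary for pulse delivery. To measure killing by the pulses, I will use a dilute, tolerated medium of similar conductivity, wash immediately, and compare with shams immersed for the same time. If harvesting requires this solvent, I will first find a dilution and contact time that unpulsed plants survive, then run the pulse series under those conditions.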